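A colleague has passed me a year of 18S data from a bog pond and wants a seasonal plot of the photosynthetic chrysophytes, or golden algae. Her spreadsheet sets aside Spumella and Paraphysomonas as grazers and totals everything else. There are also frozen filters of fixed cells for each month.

I recognize this from cryptophytes, where dropping CRY1 and Goniomonas apparently leaves many colorless cells under photosynthetic names. That evidence is slim, but chrysophytes have lost photosynthesis repeatedly, so her total may include grazers too.

I will draw the plot from the filters. After labeling chrysophytes with a validated fluorescent probe, I will score each for chloroplast autofluorescence, making sure pigmented controls still glow. Plastid-bearing cells per milliliter will be my curve. Plotting colorless cells and reads alongside it will show whether the names would have misled us.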